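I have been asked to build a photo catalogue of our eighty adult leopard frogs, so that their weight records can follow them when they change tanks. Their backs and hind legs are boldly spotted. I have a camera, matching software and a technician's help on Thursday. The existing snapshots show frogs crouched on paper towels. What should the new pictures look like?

Matching software can mistake shadows from muscles and bumpy skin for markings, even on a dried frog in shade. Water largely removes those shadows and the shine, so I will photograph each frog briefly submerged in a plain tray of shallow, clean, amphibian-safe water. Crouching hides leg spots and swimming changes the pose, so the technician will hold the ankles and ease the legs back the same way every time, never twisted or fully straight. I cannot assume success in this species, so I will check that repeat pictures of known individuals rank first.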